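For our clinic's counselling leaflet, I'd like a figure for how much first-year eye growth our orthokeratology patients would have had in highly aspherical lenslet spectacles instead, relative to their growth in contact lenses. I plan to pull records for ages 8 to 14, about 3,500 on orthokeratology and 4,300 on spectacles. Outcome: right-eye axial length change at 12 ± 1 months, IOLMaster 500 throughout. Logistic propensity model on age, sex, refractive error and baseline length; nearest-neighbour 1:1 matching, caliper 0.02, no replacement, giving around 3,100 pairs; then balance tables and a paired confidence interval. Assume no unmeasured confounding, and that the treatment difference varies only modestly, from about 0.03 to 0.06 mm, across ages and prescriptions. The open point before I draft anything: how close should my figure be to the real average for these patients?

Let's first fix our target, which is the average difference among orthokeratology patients. Matching drops about 1,600 of 7,800 children, and that sounds enough to distort it. But 1,200 are spare spectacle wearers, whose removal doesn't change our target population. We lose only 400 of the 3,500 orthokeratology children, or about 11%.

Now we can bound the damage. Even if everyone retained had a difference at one end of your range and everyone dropped sat at the other, our average would shift by 0.11 × 0.03, or roughly 0.003 mm. That is too small to affect counselling.

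For sampling error, suppose individual elongation has a standard deviation of roughly 0.2 to 0.25 mm. With 3,100 pairs, we get a standard error near 0.006 mm and a 95% margin of about 0.01 mm. Given good balance and no unmeasured confounding, that is the main statistical uncertainty.

We should also consider what the instrument measures. Orthokeratology thins the central cornea by roughly 0.01 to 0.02 mm, which slightly reduces measured elongation without slowing growth at the back of the eye. That leaves our axial length comparison valid, but matters if we describe so small a difference as structural growth.

So we should land within about 0.01 mm of the real average difference in measured axial length change for your orthokeratology patients. We can proceed as planned, round to two decimals, and call it the average first-year difference in measured eye length, mentioning the corneal effect briefly.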